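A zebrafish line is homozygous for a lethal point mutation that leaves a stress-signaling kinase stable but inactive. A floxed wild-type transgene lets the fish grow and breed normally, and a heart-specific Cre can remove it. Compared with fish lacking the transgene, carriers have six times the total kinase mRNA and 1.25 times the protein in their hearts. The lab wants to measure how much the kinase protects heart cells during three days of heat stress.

The right control follows from what these hearts contain.

Set the protein made by the two endogenous alleles to 1. In a homozygote, all of it is mutant. The transgene adds an amount W of wild-type protein, so the measured fold change is R = 1 + W. The wild-type share is therefore W/(1 + W), or (R − 1)/R.

Using the mRNA ratio would give 5/6, or 83%, but extra transcript can yield little extra protein. The protein ratio gives 0.25/1.25, or 20%, well below a heterozygote's nominal 50%. The inactive majority may also compete for binding partners.

Development may need little kinase activity, while acute stress can need far more. Healthy Cre-negative homozygotes may thus be partial loss-of-function mutants. If heat injures them too, comparing them with Cre-positive siblings will understate the protection. This leads to five steps.

1. Breed homozygous and heterozygous transgene carriers, each with and without Cre. Make Cre-negative heterozygotes the control, and analyze rescued homozygotes separately. This choice matters most.
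2. Confirm R in heart tissue, and compare heat-induced substrate phosphorylation and downstream gene induction across genotypes.
3. Pilot all four groups for the full three days, with frequent checks and humane endpoints. Follow survival, TUNEL staining, and cleaved caspase-3. A shorter pilot could mistake delayed injury for protection.
4. Collect hearts before the most sensitive group declines. If you need later samples, pilot milder heat.
5. Admit rescued homozygotes as controls only if their signaling, injury, and survival match the heterozygotes' under that heat.

The derivation assumes that the transgene leaves mutant protein abundance unchanged, and no protective threshold is known, so 20% is only a warning. Evidence for this kind of failure is narrow and comes from mice. The pilot will show whether this transgene rescues fully.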